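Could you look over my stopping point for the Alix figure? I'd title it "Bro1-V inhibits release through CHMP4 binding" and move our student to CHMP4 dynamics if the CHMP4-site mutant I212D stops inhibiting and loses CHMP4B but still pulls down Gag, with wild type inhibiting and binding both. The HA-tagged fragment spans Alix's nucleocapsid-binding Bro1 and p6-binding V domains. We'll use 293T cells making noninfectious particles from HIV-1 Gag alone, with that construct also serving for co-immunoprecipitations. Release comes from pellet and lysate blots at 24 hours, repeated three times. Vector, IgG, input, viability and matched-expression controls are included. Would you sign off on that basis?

Your argument depends on I212D removing CHMP4 binding while leaving the fragment's engagement with Gag intact. Matched expression excludes simply having less mutant protein, IgG and input controls address background and loading, and viability guards against mistaking toxicity for inhibition. Using Gag alone also avoids protease processing that would complicate the pellet and lysate comparison. Three consistent repeats should be adequate for a large effect.

The weak point is what the Gag pull-down can show. This fragment has two ways to hold Gag, through Bro1 to nucleocapsid and through V to p6, and your construct offers both. I212D lies in Bro1. If it disturbed that domain enough to weaken nucleocapsid binding as well as CHMP4 binding, the untouched V domain could still bring down Gag through p6. You would then see every result on your list, even if inhibition had actually been lost because the fragment no longer occupied nucleocapsid. Gag multimerisation could further hide a weakened interaction by supplying many p6 sites together.

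The substitution targets the CHMP4-binding surface, so a selective defect is plausible, and I would consider it the more likely outcome. Still, it puts a charge into a hydrophobic patch, and your only evidence of retained function could come entirely from the other domain. Repeating the same co-immunoprecipitation would not resolve that. Since both the causal title and the student's next project rest on this distinction, one additional binding comparison is proportionate.

I would sign off after you compare wild-type and I212D fragments for pull-down of Gag lacking p6, with the same expression and background controls, so that recovery depends on the nucleocapsid contact. If both recover it comparably and your other criteria are met, use the title and move the student on. If only wild type does, the mutant has lost two interactions, and you need a more selective CHMP4-site substitution before making the claim. If neither does, the assay has not tested Bro1 function, so limit the title to saying that I212D abolishes inhibition and CHMP4B binding.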